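A score with two sources can mislead about either. In super-resolution microscopy, scarce proteins appear as noisy dots, which probably lowers their correlation with a membrane marker. A change in amount can thus pass for a change in location.

Similarly, mice with spinal compression may take short steps despite comparatively good motor capacity, probably because they are guarding against pain. A walking test then ranks the more sensitive animals as the weaker ones.

Exercise.

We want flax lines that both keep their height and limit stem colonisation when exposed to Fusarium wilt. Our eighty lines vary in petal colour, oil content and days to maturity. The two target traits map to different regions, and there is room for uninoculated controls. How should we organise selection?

Solution. Maturity could enter our scores as abundance and pain enter theirs. In Verticillium-infected Arabidopsis, slower families tend to be shorter relative to controls yet less colonised. If flax follows suit, choosing on height first would lose lines that restrict the fungus, but only measurement can establish that.

Traits mapped apart may still correlate through development time. Record maturity in the controls, divide inoculated height by control height, and assay stems at the same developmental stage. Multiply the two traits' correlations with maturity: −0.5 and −0.6, for example, predict +0.3, meaning taller lines with more fungus. Check the remainder by partial correlation, and score every line for both traits before discarding any.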